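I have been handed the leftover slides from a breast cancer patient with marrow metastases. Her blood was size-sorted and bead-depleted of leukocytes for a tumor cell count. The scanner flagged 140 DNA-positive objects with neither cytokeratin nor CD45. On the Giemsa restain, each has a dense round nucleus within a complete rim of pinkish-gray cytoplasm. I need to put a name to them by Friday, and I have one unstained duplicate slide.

Ordinarily I would suspect erythroblasts and confirm with an antibody, an approach whose weakness is assuming that each nucleus sits in a cell. After this sort of enrichment, bare nuclei can far outnumber erythroblasts and need concanavalin A to score them. But every one of my objects has a full rim of cytoplasm, so that concern does not apply and I need no lectin. I will stain the duplicate for DNA, cytokeratin, CD45 and glycophorin A, report nucleated cells carrying only glycophorin A as erythroblasts, and leave any antibody-negative cells unclassified.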